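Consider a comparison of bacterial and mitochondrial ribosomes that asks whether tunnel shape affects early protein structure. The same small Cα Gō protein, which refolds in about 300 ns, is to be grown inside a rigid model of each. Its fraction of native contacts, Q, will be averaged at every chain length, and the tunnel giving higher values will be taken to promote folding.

A higher curve can also come from hurried synthesis. Overly fast growth is known to inflate Q for CI2 modelled in a repulsive ribosome, and the safe rate may vary with tunnel geometry. Using one rate for both tunnels therefore does not ensure a fair comparison.

Begin with about 50 trajectories per tunnel at 100 ns per residue, plus about five at 1,000 ns. Within each tunnel, compare mean Q at every length, and lengthen both intervals until the profiles agree within sampling uncertainty. Attribute a difference to the tunnels only after both pass.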